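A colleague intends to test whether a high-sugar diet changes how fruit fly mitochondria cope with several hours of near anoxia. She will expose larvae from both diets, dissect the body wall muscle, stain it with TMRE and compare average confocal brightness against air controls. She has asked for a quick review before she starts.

The plan should include a blinded count of stained puncta. Severely hypoxic C. elegans develop these, and in muscle nearly all overlap mitochondrial protein aggregates. That is not established for flies or for staining after hypoxia, so she must look. Nobody knows whether they report potential, which makes both averaging them in and discarding them risky.

If any group has many, she should compare diets with and without them. If the answer shifts, she should uncouple hypoxic tissue, confirming that ordinary staining collapses. Puncta that remain support exclusion. Those that disappear may be real signal, and she should then report both answers as unresolved.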